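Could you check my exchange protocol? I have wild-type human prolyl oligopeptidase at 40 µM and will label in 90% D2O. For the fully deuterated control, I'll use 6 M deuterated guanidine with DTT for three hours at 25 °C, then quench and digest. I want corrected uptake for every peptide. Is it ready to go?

What catches my eye is three hours with nothing but denaturant restraining an enzyme. Samples keep reacting until something actually stops them, much as nasal enzymes can degrade a swab's RNA in transit. Your protein supplies both enzyme and target, probably because some molecules unfold before others. You risk losing proline- and alanine-containing peptides, and their corrections.

Make one change. This protease can self-cleave even in that much guanidine, whatever its usual size preference, though how badly is uncertain. Split the stock before denaturing. Give half a tight-binding inhibitor, trying 13-fold excess for 30 minutes, and check that it's inactive. Give the rest solvent only, since covalent inhibitors can obscure the catalytic peptide. Then deuterate both as planned.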